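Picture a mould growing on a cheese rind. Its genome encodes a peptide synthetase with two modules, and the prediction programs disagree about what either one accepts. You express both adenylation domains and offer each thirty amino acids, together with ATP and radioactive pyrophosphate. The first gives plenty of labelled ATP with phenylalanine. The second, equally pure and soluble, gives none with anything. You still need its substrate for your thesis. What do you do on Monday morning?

Most people would reclone, but that treats silence as proof of damage. Exchange detects adenylation running backwards, and a healthy domain may go effectively only forwards. We don't know how commonly, so test yours. Offer all thirty substrates again with hydroxylamine, which traps the forward product as a hydroxamate. Add acidic ferric chloride, read at 540 nanometres, and subtract matching enzyme-free blanks. Take the best hit clearly exceeding your no-amino-acid control and verify carrier loading by intact mass. Supply only about two equivalents of substrate and ATP, because repeated attachment can conceal the one-residue shift.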